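Whenever the members of a mixture differ in how readily they are recovered, collecting them also sorts them. The yield falls, and the proportions change.

Consider cleaning up short single-stranded DNA on magnetic beads. With polyethylene glycol and about 40% isopropanol, longer strands bind, while most below 40 nucleotides are poured away. The conditions must therefore be chosen for the wanted strand that is hardest to capture.

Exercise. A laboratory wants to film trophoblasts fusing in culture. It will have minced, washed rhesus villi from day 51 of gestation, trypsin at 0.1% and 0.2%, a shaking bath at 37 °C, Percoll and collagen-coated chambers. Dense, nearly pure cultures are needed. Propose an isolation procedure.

Solution. Digestion sorts cells by ease of release, as beads sort strands by length. Time in trypsin is the counterpart of isopropanol concentration, although here the solid is discarded and the liquid kept. Stopping soon would forfeit slowly released cells and leave the chambers sparse.

Which cells come slowly must be learned from the tissue. Here they are the useful trophoblasts: after Percoll and plating, expect over 90% purity from rounds 4–8, against roughly 40% from rounds 1–3.

Begin with two unshaken 10-minute digests, in 0.1% and then 0.2% trypsin. Follow with six shaken 30-minute digests in 0.2%, quenching each harvest with serum to 10%. Pool only the last five, filter, spin on 30%/65% Percoll for 20 minutes, and plate the washed interface cells.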